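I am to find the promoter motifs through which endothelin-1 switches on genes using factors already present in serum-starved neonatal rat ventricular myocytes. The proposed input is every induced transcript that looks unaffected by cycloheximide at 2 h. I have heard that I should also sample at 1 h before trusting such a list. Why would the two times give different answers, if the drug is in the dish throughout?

The reason is unsettled, but the pattern is clear. In these cells, cycloheximide cuts the induction of some transcripts by 20–80% at 1 h and leaves no clear difference at 2 h. Those transcripts may need new protein for full induction and then get lifted by the drug's own signaling, since it can activate JNK and p38. Alternatively, they may be immediate early transcripts that its side effects delay. Either way, my 2 h list would include promoters that I have no grounds to attribute to pre-existing factors.

So I need untreated, endothelin-only, cycloheximide-only and combined samples at both 1 and 2 h, in three independent replicates. I will add 20 μM drug 10 minutes before the stimulus.

Transcripts that the drug alone induces more than twice as strongly as endothelin-1 count as immediate early. Of the rest, I will keep those inhibited by less than 20% from first rise onward. Those two groups go into the motif search, and anything inhibited early stays out, however well it recovers by 2 h.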